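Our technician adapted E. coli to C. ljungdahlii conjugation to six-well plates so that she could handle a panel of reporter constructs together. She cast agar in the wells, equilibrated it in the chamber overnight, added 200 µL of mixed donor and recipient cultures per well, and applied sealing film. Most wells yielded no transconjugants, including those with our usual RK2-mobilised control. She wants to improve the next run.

Most people would pipette more culture into each well, but that adds water, which hinders transfer. Fresh agar under film already stays wet, probably preventing close cell contact. She should dry the agar unsealed at 37 °C for a day or two, make it anaerobic and omit the film. Each mating needs pellets from about 40 mL of each partner in roughly 100 µL overall, left to dry completely. Wells are an unproven format, so she should run a dried Petri dish alongside and switch to dishes if the wells stay damp.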